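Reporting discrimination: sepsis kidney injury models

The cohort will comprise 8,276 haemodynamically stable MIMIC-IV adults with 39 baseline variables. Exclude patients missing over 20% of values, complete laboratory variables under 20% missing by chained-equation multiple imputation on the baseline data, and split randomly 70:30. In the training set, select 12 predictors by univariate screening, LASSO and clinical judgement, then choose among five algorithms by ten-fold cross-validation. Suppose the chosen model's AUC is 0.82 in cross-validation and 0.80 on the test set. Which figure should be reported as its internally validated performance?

Report the test-set AUC of 0.80, with its 95% confidence interval, as the internally validated performance. The 0.82 can appear alongside it, labelled as the cross-validation result from model development.

The cross-validated figure is expected to be slightly optimistic. The 12 predictors were selected using outcomes from the whole training set, including the patients in each validation fold, and the winning algorithm was then picked because it scored best of five. The roughly 2,480 test patients played no part in either choice. A drop of 0.02 is unremarkable, since with several hundred events or more, the test AUC would have a confidence interval of roughly ±0.02 to 0.03.

Could the imputed laboratory values have manufactured or hidden much of this discrimination? To inflate it appreciably, imputation would have to carry information about the test patients' outcomes into their predictors. Here it uses baseline data, so the filled values reflect only relationships among measurements already available at prediction time. Imputing before the split does let test patients contribute to those relationships, but estimates from about 5,790 training patients would be nearly the same as those from all 8,276. Blurring is also limited, because each imputed variable is more than 80% observed, and any resulting loss of signal is already reflected in the test score. Imputation therefore gives no reason to change the reported figure.

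The results should read: "The selected 12-predictor model achieved an AUC of 0.80 on internal validation in a randomly held-out 30% test set, compared with 0.82 in ten-fold cross-validation within the training set."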